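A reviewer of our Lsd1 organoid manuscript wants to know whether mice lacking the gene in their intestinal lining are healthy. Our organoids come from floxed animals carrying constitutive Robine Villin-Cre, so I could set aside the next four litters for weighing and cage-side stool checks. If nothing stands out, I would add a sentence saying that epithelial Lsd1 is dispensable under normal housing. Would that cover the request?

Your sentence could mistake tolerance of partial loss for dispensability. Knockouts from that line can retain Lsd1-expressing patches and seem normal, while mice fully deleted using Villin-Cre JAX 021504 gain weight poorly and mostly develop diarrhea.

Add a JAX 021504 cross. Outcomes vary across labs, so house small cohorts from both drivers side by side, each with littermate controls, and score weight and stool from two to twelve weeks. Examine LSD1 staining along the small intestine and colon, using Cre-negative tissue as the reference. Answer the reviewer with mice whose epithelium is negative throughout.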